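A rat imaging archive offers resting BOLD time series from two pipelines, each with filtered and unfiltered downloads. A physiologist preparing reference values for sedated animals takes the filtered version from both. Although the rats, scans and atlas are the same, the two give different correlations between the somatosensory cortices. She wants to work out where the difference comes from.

Each download results from the operations actually executed, whatever its label says. Write pipeline p's connectivity, on the scale z = arctanh(r), as

z(p) = u(p) + a(p)f(p).

Here u is unfiltered connectivity, f is the change filtering would cause, and a is 1 if filtering ran and 0 otherwise. The observed gap is therefore

G = [u(1) − u(2)] + [a(1)f(1) − a(2)f(2)].

Ranking documented differences assumes that both values of a are 1. That can fail. Among ABIDE's human "filtered" series, a is 0 for NIAK and 1 for the other three pipelines.

If a is 0, the variants coincide, so calculate their maximum absolute difference for each rat. Duplicates could also both be filtered, so inspect spectra above the stated upper cutoff, using the scan's repetition time.

Comparing verified unfiltered series then gives the first bracket, M. Thus G − M estimates filtering's contribution, and M remains for testing other steps individually. Limited human evidence suggests a contribution of a few hundredths in z, but she must measure it in rats.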